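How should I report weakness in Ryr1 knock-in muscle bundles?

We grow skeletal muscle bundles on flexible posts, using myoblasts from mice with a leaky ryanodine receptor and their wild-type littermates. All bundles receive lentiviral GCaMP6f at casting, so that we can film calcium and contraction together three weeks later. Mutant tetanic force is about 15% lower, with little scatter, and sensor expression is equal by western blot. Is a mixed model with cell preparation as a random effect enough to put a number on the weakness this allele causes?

That model estimates weakness in muscle that has contained an added calcium buffer for three weeks. GCaMP binds Ca²⁺ whether or not you are filming. It could protect leaky fibres while slightly weakening healthy ones, so equal expression can still narrow the gap. For now, describe your 15% as conditional on GCaMP6f and possibly a substantial underestimate.

What you most need is force from bundles without the sensor.

1. Divide each preparation of both genotypes into untransduced, empty-vector and GCaMP6f groups. Start with eight bundles per group, match viral doses, and repeat with independent preparations.
2. Measure post deflection at the same age, stimulation frequency and bath Ca²⁺. Within each group, calculate R = mean mutant force / mean wild-type force. Report 1 − R from untransduced bundles as the allele's effect.
3. Compare empty vector with untransduced to detect effects of the virus. Then calculate I = R(sensor) / R(empty vector), where values above one indicate masking. Fit your mixed model to log force with a genotype-by-vector interaction, and exponentiate that term's confidence limits. Pool groups only if the interval excludes a distortion that would matter.
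4. Plot absolute forces to see whether mutants gained strength, wild types lost it, or both.
5. Treat the GCaMP traces as coming from potentially rescued muscle. Check sensor-free cells with briefly loaded Fura-2, which also buffers but avoids weeks of exposure. Include time to 80% decay.
6. If mutants improve, try an unrelated buffer such as parvalbumin, confirm its localization, and examine phosphorylated AMPK, phosphorylated pyruvate dehydrogenase and BiP transcripts.

The evidence for this masking is narrow and comes from phospholamban-mutant heart tissue. Your bundles could show no bias or the reverse, which these groups will let you check. Once you have excluded a meaningful interaction, you can drop the extra groups.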